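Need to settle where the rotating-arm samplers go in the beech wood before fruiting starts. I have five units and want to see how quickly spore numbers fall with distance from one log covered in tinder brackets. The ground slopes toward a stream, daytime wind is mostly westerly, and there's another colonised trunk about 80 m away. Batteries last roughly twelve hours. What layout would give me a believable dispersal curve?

I'd run one line east of the log at 1, 3, 8, 20 and 40 m, all at bracket height, since the steepest decline comes early. If that approaches the other trunk, stop at 20 m. On some runs, move the farthest unit 20 to 30 m upwind to measure background.

Run all five together on at least five dry days, logging wind beneath the canopy and swapping units between positions. Sample nights separately, as cool air will probably carry spores toward the stream.

Try 30 to 60 minutes first, because nearby rods can overload long before the batteries fade. Convert counts to spores per cubic metre, then fit the decline allowing for background and each day's release, using only runs when the wind followed your line.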